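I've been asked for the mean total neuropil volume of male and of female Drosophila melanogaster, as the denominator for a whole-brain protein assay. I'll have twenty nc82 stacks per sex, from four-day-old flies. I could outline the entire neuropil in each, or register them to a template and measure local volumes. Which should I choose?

A single outline lumps unlike regions together, and that can bury a strong local difference. It certainly does in this brain. The protocerebral arch, ring, lateral junction and pars intercerebralis are so enlarged in males that an informed observer can sex raw stacks by them, yet they occupy only about 4.5% of the neuropil.

That would matter if I were identifying sex or locating dimorphism. But my denominator is the total, and those regions belong in it at exactly their actual size. Measuring them separately and adding them back would return the same number. I'll outline the whole neuropil, arch and ring included, and report each sex's mean with its uncertainty.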